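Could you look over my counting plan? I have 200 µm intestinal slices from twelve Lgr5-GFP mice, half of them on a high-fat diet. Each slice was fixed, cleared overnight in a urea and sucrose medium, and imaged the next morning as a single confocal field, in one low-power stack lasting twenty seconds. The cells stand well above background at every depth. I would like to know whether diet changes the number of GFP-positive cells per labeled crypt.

Stacks like these come from one brief sweep through freshly prepared tissue, so the first and last planes record GFP in practically the same condition.

Things are different when a cleared specimen is tiled for days or scanned again and again. GFP then bleaches under the laser and fades at room temperature, making late fields look sparsely labeled. That kind of work benefits from 1% (w/w) EDTP (Quadrol) in the matching solution, mounting gel and bath. Your slices each had a single twenty-second scan after the same overnight wait, so there are no late fields to worry about. Count the stacks you have in the usual way.

1. Code the files to hide the diet.
2. Subtract background and apply one detection rule throughout.
3. Count cells in three dimensions, using only labeled crypts whose bases lie fully within the stack.
4. Average the counts within each mouse.
5. Compare diets with mice as the replicates, and report the difference with its confidence interval.

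Your medium can stay as it is for the next batch.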